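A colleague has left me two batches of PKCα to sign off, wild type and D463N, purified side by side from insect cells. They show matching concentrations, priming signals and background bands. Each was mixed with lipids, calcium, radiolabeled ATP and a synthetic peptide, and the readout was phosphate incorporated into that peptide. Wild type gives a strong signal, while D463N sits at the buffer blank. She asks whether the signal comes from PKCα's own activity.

I should accept the control and attribute the signal to PKCα. The time to distrust a lone inactive mutant is when it fails to restore a cellular function that might depend on shape or partner binding. Primed D463N binds ATP upwards of a thousandfold less tightly than normal and can lack behaviors that inactive D463H retains. Anyone attempting such a rescue should compare both, measure their affinities and verify the difference locally, since not every lab sees it.

Here the readout is phosphate transfer in a tube, which is catalysis itself. There is no non-catalytic function for me to confuse with it. The mutant preparation is there to reveal any contaminating kinase that came through the purification, and weak ATP binding by D463N does not spoil that purpose. The preparations look alike, and the control is blank.

I will subtract background, confirm that incorporation is linear with time and enzyme amount, calculate specific activity and sign off the batches.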